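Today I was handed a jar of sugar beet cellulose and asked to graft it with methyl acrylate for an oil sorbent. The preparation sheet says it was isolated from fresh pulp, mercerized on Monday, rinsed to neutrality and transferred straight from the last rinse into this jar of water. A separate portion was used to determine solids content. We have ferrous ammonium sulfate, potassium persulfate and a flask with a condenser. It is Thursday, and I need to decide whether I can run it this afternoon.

Grafting yield depends on how much of the cellulose the reagents can reach. When mercerized fiber has been dried, its pores probably close, and it may hardly graft until it has had a long soak. Mine went from fresh pulp through the alkali and rinses into water, where it has sat for three days. There is no drying to undo, so I can start today.

I will use the solids content to measure out the equivalent of 0.5 g dry fiber and bring the total water to 100 mL. The flask goes in the hood with its condenser, under air. At 40 °C I will add equimolar iron salt and persulfate, trying a few millimolar first, and stir for 10–15 minutes. Then I will slowly add distilled monomer to 0.24 mol/L and hold at 60 °C for two hours.

Afterward I need a water wash and 72 hours of acetone Soxhlet extraction, repeated to confirm constant dry mass. My result will be 100 times the gain divided by the calculated starting dry mass.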